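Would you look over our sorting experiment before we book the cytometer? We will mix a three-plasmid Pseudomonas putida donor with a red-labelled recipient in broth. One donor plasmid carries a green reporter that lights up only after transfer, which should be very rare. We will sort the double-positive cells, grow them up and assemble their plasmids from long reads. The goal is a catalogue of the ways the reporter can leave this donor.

Label several recipient strains, and give each a portion of every independent donor culture. Sort and barcode each pairing separately, then check whether assemblies group by recipient or by culture.

Deeper sequencing cannot reveal a product your one recipient never yields. Recipients give different main products in plate matings of one Salmonella IncA/C–IncX1 donor. That isn't established for broth, and results vary between labs, so this comparison is your check.

Publish the catalogue strain by strain, claiming coverage only for those recipients even if their assemblies match.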